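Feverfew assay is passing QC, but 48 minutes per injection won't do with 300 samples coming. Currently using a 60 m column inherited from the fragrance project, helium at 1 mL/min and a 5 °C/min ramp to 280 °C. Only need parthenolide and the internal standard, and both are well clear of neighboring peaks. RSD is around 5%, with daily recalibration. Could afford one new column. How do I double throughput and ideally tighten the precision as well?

Buy a 20 m × 0.18 mm column with the same stationary phase and phase ratio. It keeps about two thirds of the resolution of a 60 m × 0.25 mm column, which should be ample.

Use a method translator, expecting roughly 0.7 to 0.8 mL/min helium and 20 °C/min. Runs should take 15 minutes or so. Increase the split to avoid overload, keep a final hold to clear waxes, and try a hotter start to shorten cooling.

For precision, compare six injections of one extract with six separate preparations:

- If the injections scatter, fit a fresh deactivated liner and septum, check the syringe, and try the inlet at 200 to 220 °C, since parthenolide is heat sensitive.
- If the area ratio drifts steadily, suspect matrix buildup. Change liners on a schedule and consider a more closely matched internal standard.
- If only the preparations scatter, grind more finely and add the internal standard before extraction.

An RSD of 2 to 3% is a reasonable target. Before swapping columns, run ten extracts and freeze portions for comparison, then bracket every ten samples with a check standard.

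If the column can't arrive in time, try your current one at 1.5 mL/min and 15 °C/min with a hotter start. That alone may halve the run, but recheck the separation.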